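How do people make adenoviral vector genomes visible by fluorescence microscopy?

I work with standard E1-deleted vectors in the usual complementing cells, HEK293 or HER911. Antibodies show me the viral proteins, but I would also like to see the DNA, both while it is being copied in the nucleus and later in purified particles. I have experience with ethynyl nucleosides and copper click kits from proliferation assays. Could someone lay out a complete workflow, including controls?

The decisive choice is the nucleoside. Ethynyl-deoxycytidine (EdC) labels adenoviral DNA in A549 cells, but gives roughly background signal in both of your lines, even though the vector replicates. Selective cellular kinases are a suspected, unproven cause. Optimizing the click reaction cannot recover missing incorporation.

Use 5-vinyl-2′-deoxyuridine (VdU) with acridine orange–6-methyl-tetrazine (AO-6MT). The probe needs no copper, and its intercalation greatly accelerates the reaction. Conventional tetrazine dyes are unlikely to show anything.

1. Start with coverslips of your actual producer line. Titrate VdU up to 50 µM and compare infectious yield against unlabeled cultures.
2. For nuclear replication, supply 50 µM VdU between 16 and 20 hours after infection. For particles, supply it from 4 hours until harvest, since packaging favors DNA made late.
3. Fix cells for 15 minutes in 3% paraformaldehyde, quench for 10 minutes in 25 mM ammonium chloride, and permeabilize for 5 minutes in 0.5% Triton X-100. Attach purified particles to polylysine coverslips, then fix and quench them. They need no heat opening.
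4. Immunostain viral DNA-binding protein (DBP) in cells or hexon on particles, with red or far-red secondaries. GFP overlaps with acridine orange, so avoid it or measure its contribution.
5. Stain for 4 hours at 37°C with freshly prepared 50 µM AO-6MT in PBS, then wash and image.
6. Before committing to particles, confirm that signal coincides with DBP and exceeds that of infected, probe-stained cells without VdU. Dark compartments alongside a working positive control suggest failed incorporation.
7. Calculate the labeled fraction as click-positive hexon spots divided by all hexon spots. Take the threshold from identically stained unlabeled particles, and don't presume that every genome is labeled.

Follow dynamics with fixed time points, because prolonged AO-6MT exposure stalls replication in living VdU-labeled cells. Finally, E1 itself has not been shown to cause the EdC problem, so test any other line directly.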